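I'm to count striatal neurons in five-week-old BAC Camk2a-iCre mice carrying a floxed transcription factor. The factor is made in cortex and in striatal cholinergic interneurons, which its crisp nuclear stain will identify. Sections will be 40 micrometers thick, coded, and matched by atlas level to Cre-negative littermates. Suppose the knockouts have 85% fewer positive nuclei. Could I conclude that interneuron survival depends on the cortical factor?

Uneven sampling along the striatum would be the obvious objection, but the levels are matched.

What bothers me is that my marker is the product of the gene being deleted. That works only if the counted cells escape deletion, and a driver's reputation says little about rare cells. One unnoticed spell of activity would erase their marker for life.

So a living, recombined interneuron would look just like a dead one. I'd undercount survivors and invent a dependence on cortex.

In fact, this line recombines in some 80% of striatal cholinergic interneurons, and efficient deletion alone predicts 80–90% fewer positive nuclei. I'll add choline acetyltransferase (ChAT) staining and count those cells per square millimeter independently. Normal ChAT density without the factor would mean that the neurons are alive and have lost the gene. Reduced density would suggest either death or ChAT downregulation, and even then I couldn't blame cortex without deleting there alone.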